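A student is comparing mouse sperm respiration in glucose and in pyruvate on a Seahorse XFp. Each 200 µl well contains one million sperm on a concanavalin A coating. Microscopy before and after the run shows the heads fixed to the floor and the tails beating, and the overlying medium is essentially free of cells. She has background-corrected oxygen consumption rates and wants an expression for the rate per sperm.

Each reading comes from cells within a temporary 2 µl chamber at the well bottom. Thus, measured rate = rate per sperm × sperm contributing. For evenly dispersed swimmers, the contributing number would be concentration × 2 µl, just 1% of the well, requiring heavier loading and a smaller denominator. Here the sperm remain fixed to the floor, so lowering the probe does not leave them behind in the overlying medium. The usual normalization to attached cells follows: rate per sperm = measured rate / 1,000,000, with no volume correction.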